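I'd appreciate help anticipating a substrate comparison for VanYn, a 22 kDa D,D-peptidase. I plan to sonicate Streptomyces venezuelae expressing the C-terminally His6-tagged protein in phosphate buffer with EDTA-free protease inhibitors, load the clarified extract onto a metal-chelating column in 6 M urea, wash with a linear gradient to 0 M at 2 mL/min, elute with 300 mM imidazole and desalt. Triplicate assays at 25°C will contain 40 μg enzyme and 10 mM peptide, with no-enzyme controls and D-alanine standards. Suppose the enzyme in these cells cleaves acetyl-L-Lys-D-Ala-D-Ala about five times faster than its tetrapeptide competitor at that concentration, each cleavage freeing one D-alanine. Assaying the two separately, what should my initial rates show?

VanYn begins as a folded, zinc-dependent enzyme in the cell. Sonication releases it into buffer where EDTA-free inhibitors spare its metal. The major disturbance comes in 6 M urea, where it probably unfolds at least partly and may release its zinc. As the urea falls, it has a chance to refold while tethered by its tag, which limits aggregation. It then meets imidazole, a weak metal ligand that desalting removes, before encountering substrate at a mild 25°C.

The first risk is that some molecules arrive misfolded or without zinc. This could substantially lower activity per microgram, but those molecules are essentially silent towards both peptides. Because both assays draw on the same preparation, the active fraction cancels from the ratio. Roughly 1.8 nmol of enzyme is present per assay, so even partial recovery should give measurable D-alanine. Only near-total inactivation would defeat the comparison, and weak activity would justify trying a little added zinc.

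The second risk is that the enzyme returns active but with a different preference, perhaps after acquiring metal from the column. To erase a fivefold difference, that altered form would have to supply much of the activity and treat the two peptides very differently. This is possible but unlikely, since a small enzyme that regains catalysis has usually rebuilt its native binding pocket. The molecules producing the signal should therefore resemble those in the cell.

The initial rates should show D-alanine appearing about five times faster from acetyl-L-Lys-D-Ala-D-Ala than from the tetrapeptide, after subtracting each no-enzyme control. Both substrates are at the stated 10 mM and release one D-alanine per cleavage, so no stoichiometric correction is needed. The slopes should come from the early linear period, before roughly 10% of the faster substrate is consumed. Absolute specific activity may fall below that of the native enzyme while the ratio remains near 5:1.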